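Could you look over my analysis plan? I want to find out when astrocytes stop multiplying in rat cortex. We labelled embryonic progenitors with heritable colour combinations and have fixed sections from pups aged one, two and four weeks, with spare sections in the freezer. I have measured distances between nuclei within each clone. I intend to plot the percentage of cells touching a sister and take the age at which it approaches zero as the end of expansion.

That curve may never approach zero. In mouse cortex, about a fifth of labelled astrocytes are paired from day 4 to day 21, although division nearly ceases. Later sisters separate less, so old pairs apparently linger.

Stain your spare sections for Ki67 and date the end of expansion from the percentage of labelled astrocytes that are positive in each rat. Plot touching sisters separately as a spatial measurement. The mouse percentage may not transfer to rats, so compare your two curves. If pairs remain after Ki67 has faded, they cannot date division.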